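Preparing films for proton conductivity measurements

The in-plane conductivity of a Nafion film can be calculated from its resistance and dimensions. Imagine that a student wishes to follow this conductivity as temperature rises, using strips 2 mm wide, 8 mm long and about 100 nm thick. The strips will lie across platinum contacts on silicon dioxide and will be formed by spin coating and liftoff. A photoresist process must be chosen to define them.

Such strips are best defined by default in about 15–20 µm of AZ 4620. A conventional 1–2 µm layer appears generous for a 100 nm film, but very thick resist helps spin-cast Nafion pattern and lift off properly. Because this benefit is known only informally, confirm that the resist withstands coating and that the strips emerge complete and cleanly separated.

Cost governs the choice. If thick resist entails considerable development or a loss of necessary resolution, compare it with thinner resist on test pieces and accept the thinner if it does as well. If it is readily available, use it.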